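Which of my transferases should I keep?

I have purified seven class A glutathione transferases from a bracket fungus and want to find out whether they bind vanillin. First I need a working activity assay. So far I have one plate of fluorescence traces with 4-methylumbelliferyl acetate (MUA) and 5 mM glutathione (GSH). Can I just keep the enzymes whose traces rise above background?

Fungal class A enzymes can cleave MUA with no GSH present, and adding GSH makes some faster but others undetectable. Your plate could therefore lead you to discard good candidates. Suppression probably reflects overlapping MUA and GSH sites, though that is only inferred from kinetics.

Repeat all seven with and without 5 mM GSH, using 2 µM enzyme and 200 µM MUA in 200 µL of 30 mM Tris-HCl, pH 8.0. Each condition needs its own enzyme-free blank, since GSH attacks the ester too. Read every minute for an hour (excitation 355 nm, emission 460 nm). Keep anything whose initial slope clearly beats its blank in either condition.

Don't skimp on protein. Without GSH, one turnover takes from a few minutes to half an hour, so nanomolar enzyme can look dead. Check a mock purification for host esterase, and make sure product exceeds the enzyme concentration.

Then titrate vanillin into the GSH-free reaction and use inhibition as your binding readout. Add it to product standards too, because quenching would look like inhibition.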